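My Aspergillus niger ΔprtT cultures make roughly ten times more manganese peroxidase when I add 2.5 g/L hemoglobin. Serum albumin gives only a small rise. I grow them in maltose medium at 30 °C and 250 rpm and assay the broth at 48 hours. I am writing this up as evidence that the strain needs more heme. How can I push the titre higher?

First, set up flasks with 5 g/L soy protein and others with 7.5 g/L skim milk. Neither supplies heme, yet both can rival hemoglobin in a ΔprtT host. Albumin captures so little of this protein effect that your present control cannot establish heme limitation.

Make both stocks at 50 g/L and autoclave them for 15 minutes. Your references should be unsupplemented medium and filter-sterilized hemoglobin at equal protein doses, with 5 g/L casamino acids throughout. Extend sampling to every day through day four, since supplemented cultures may keep climbing.

After blank correction, work out (soy or milk − unsupplemented)/(hemoglobin − unsupplemented) at each time. If it approaches or exceeds one, revise your conclusion, because the fungus makes enough heme for that titre. Hemin may add nothing, but labs disagree, so check a fresh solution with and without protein.

Then try 25 °C, initial pH 4.5 and 200 rpm. Your current temperature could be costing about half the activity. If protein works, keep adding it and focus further improvements on proteolysis and secretion.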